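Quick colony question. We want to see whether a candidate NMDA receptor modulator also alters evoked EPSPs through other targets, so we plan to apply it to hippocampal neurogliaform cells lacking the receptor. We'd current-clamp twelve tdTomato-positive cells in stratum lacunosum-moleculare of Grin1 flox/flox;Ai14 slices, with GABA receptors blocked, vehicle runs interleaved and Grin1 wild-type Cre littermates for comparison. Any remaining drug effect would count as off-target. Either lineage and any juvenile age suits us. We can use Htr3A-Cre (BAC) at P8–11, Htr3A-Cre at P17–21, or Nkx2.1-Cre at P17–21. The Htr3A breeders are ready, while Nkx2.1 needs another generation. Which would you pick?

A red cell tells you that Cre once removed the stop cassette at Rosa26. You need it to mean that the cell has no working NMDA receptors. For that, Cre must also have excised both Grin1 alleles, and any GluN1 message and protein made beforehand must have disappeared. Ai14 recombines very readily, so it guarantees neither step. Even a small surviving receptor population could give a drug effect that your rule would call off-target. Interleaved vehicle runs cover drift, and blocking GABA receptors removes changes in inhibition, but neither addresses this. A smaller effect than in wild-type littermates would fit either residual receptors or a second target.

The choice therefore turns on when Cre acts. Htr3A expression begins largely after interneurons leave the cell cycle, and a BAC driver may reach effective levels later or unevenly. Receptors could already have been made by then, which makes P8–11 the weakest option. Waiting until P17–21 allows more turnover, and might be enough, but it cannot rescue an allele that escaped excision. Nkx2.1-Cre acts in embryonic medial ganglionic eminence progenitors, weeks before recording and before these cells build synapses, leaving much less opportunity for receptors to persist. That lineage supplies many of the neurogliaform cells in this layer, and you have no lineage preference, so the main cost is breeding time.

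Even a complete deletion leaves NMDA receptors on neighbouring neurons, where the modulator could change the input to your cell. Both this route and residual receptors can be tested by repeating the application under saturating NMDA receptor blockade. That is only necessary if you see an effect in the mutants.

I would wait the extra generation and use Nkx2.1-Cre at P17–21, since your conclusion depends on the receptor being absent. If the drug still changes the EPSP, repeat it with NMDA receptors blocked. Call the effect off-target if it persists, and attribute it provisionally to remaining NMDA receptors in the cell or slice if it disappears.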